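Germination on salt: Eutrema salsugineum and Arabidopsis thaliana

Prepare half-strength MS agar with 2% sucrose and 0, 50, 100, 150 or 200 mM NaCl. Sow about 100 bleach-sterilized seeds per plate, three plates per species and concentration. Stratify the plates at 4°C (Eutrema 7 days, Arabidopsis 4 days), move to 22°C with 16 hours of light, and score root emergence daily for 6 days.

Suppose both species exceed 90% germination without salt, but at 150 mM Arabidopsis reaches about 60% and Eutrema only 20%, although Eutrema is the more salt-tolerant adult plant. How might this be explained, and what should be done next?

Interpretation

Eutrema germination is more sensitive to salt than Arabidopsis germination under these conditions. This is compatible with its adult tolerance, because germination and vegetative growth are controlled differently. A halophyte can benefit from holding its seeds back until rain dilutes the soil salt, sparing the vulnerable seedling. The likely explanation is a regulated pause, in which low water potential and the balance between abscisic acid and gibberellin restrain root emergence.

Could chilling on salt have produced the difference? Both species are chilled on their test medium, although Eutrema spends three days longer there. To reverse the ranking, those extra cold days would have to account for a gap of more than 40 percentage points. That is unlikely. Seeds this small take up most of their water within a day, metabolism is slow at 4°C, and both species then spend six warm days on the same salt. Germination above 90% without salt shows that each chilling period is adequate and harmless in itself. Any influence of salt on dormancy release in the cold is also part of the response being measured, as it would be for seeds overwintering in saline ground.

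Next steps

Plot cumulative germination for each concentration, using plates as replicates. On day 6, rinse the ungerminated seeds, transfer them to salt-free medium and score them for another week. Prompt germination would show that salt had held them in a reversible arrest. Test any that still fail with tetrazolium to distinguish dormancy from death. If most recover, measure abscisic acid and the expression of hormone metabolism genes to investigate how the arrest is maintained.

The species difference stands: 150 mM NaCl restrains germination much more strongly in Eutrema, and the recovery test will show whether its seeds are waiting for better conditions.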